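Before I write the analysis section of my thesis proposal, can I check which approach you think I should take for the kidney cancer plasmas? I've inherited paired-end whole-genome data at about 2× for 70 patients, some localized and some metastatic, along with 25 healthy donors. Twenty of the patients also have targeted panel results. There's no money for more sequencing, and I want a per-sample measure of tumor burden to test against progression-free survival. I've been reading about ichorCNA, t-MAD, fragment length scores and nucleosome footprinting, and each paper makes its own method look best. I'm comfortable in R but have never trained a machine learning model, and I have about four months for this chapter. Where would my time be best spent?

I'd make ichorCNA your primary measure, add one simple fragment length score as a secondary analysis, and skip machine learning. ichorCNA runs in R, suits your depth and gives an interpretable tumor fraction. The catch is that kidney cancer sheds little DNA, so expect most localized and many metastatic cases to fall below its nominal limit of roughly 3%. Write the proposal around detected versus undetected, with tumor fraction as a continuous measure among the positives. Even a score of zero doesn't exclude tumor DNA.

Use 1 Mb bins, a panel of normals from your donors and the low tumor fraction settings (diploid, no subclones, normal starting values of 0.95 to 0.999), refitting obviously high-burden samples with the defaults. Set the threshold by scoring each donor against a panel that excludes it, and check it against patients with very low tumor VAFs on the targeted panel. In some datasets low-burden patients plateau near 5% while donors score lower, so if yours do, put the threshold above that plateau. Review every plot blind to outcome, looking for 3p loss, 5q gain and 9p or 14q loss in clear cell cases.

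Then repeat on fragments of 90–150 bp, with donors treated identically. This often improves detection, but the enriched value is no longer the true plasma fraction. t-MAD is a reasonable substitute if the fits prove unstable, provided you downsample to equal read counts, though it measures much the same signal. For the fragment score, use the proportion of fragments under 150 bp, first checking that donors and patients were processed alike. I'd leave out nucleosome footprinting, which is hard to validate as a burden measure at this shedding level and cohort size.

Use the 20 panel results as a concordance check, favoring VHL, PBRM1 and BAP1 variants and excluding likely clonal hematopoiesis. For survival, prespecify one Cox model stratified by metastatic status, since otherwise you may just rediscover stage. Count your progression events now and allow about one predictor per ten.

Budget a month each for QC and ichorCNA, secondary measures, survival analysis and writing. Run the metastatic samples first: if very few are positive, promote the continuous fragment score to primary before you look at outcomes.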